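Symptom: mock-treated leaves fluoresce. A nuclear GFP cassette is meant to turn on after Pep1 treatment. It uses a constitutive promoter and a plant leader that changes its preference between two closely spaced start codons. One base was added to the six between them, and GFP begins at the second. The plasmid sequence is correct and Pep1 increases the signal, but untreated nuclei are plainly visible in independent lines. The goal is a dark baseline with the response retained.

Most people would first recheck the frameshift and screen more lines, leaving the native context untouched to protect induction. That is unlikely to cure the problem. The frameshift diverts ribosomes that initiate at the first start, but any that scan past it can still translate GFP.

**Remedy.** Strengthen the first start and lengthen the gap in the same rebuild. Either measure alone can leave a glow, and elicited ribosomes can still bypass a strong start.

1. Use the full-length leader, since its final stretch may not switch by itself.
2. Replace the bases just before the first start with a strong plant Kozak context, rich in adenine and with a purine at −3.
3. Insert a 15-nucleotide spacer, such as five histidine codons, between the starts. Native downstream coding sequence need not be included by default.
4. Retain the extra base. Your gap will be 22 bases, and it must never be divisible by three.
5. Remove any accidental start at the junction and any stop in the first start's frame before GFP, which could let ribosomes reinitiate.

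**Verification.** Apply mock solution and Pep1 to the rebuild and to frameshift-only, context-only and spacer-only versions. Include in-frame counterparts to show that each can express GFP. Look for resting protein by immunoblot or with a luciferase version, because dark nuclei do not prove its absence. Confirm that Pep1 increases protein while mRNA stays level.

**If trouble continues.** For lingering background or weak induction, lengthen or shorten the spacer in three-base steps and try other context strengths. Background after agroinfiltration may reflect immune activation by Agrobacterium or a different host species, so check stable lines too.

**Limits.** This fix is known from just one leader, and the best spacer length and composition are unsettled. It may fail where upstream open reading frames or downstream hairpins control translation. Keep those features if there is evidence that your leader needs them.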